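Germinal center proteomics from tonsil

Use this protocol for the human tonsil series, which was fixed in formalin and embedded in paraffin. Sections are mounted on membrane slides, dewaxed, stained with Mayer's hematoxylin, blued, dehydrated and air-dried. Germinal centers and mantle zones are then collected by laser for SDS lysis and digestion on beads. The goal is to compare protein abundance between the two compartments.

Keep the standard order for this series. Proteins need washing ahead of reduction and alkylation when sections carry both hematoxylin and eosin, where treating the lysate can waste most of the peptide yield. These slides receive just the nuclear stain, which does not cause that loss.

1. Heat the tissue in 2% SDS, 300 mM Tris, pH 8, to dissolve proteins and reverse crosslinks.
2. Reduce the lysate with 10 mM DTT for 45 minutes at 50 °C to open disulfides.
3. Cool it and add 20 mM iodoacetamide for 45 minutes at 22 °C, away from light, to cap the thiols.
4. Mix with 200 µg of beads and 2.5 volumes of acetonitrile for 10 minutes to capture protein.
5. Remove detergent and reagents with two 70% ethanol washes and one of acetonitrile, so that trypsin can work.
6. Digest overnight at 37 °C in 50 mM ammonium bicarbonate with 1:50 trypsin, then repeat the dose for four hours to finish cleavage.
7. Clear residual SDS by adding formic acid to 1%, rebinding at 95% acetonitrile, washing with acetonitrile and eluting in 2% DMSO.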